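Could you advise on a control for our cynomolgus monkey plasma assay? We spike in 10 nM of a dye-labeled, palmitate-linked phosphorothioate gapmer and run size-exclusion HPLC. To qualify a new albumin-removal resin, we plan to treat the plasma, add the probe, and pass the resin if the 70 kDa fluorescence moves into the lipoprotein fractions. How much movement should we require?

Qualify the resin with a direct albumin assay, because even complete removal may leave that peak in place. Phosphorothioate backbones bind tightly to histidine-rich glycoprotein (HRG), which is similar to albumin in size. Your criterion could reject a good resin, or pass one that also strips HRG.

To predict the trace, measure Kd for your gapmer, with and without its lipid, against monkey HRG, transferrin, albumin, HDL and LDL. Measure their concentrations before and after treatment, since depleted plasma has none of the compensation seen in knockout animals. Calculate w = C/Kd from molar binding-site concentrations, estimate each share as w/(1 + Σw), and sum the shares that elute together. A scarce protein with nanomolar affinity can outrank the lipoproteins combined.

Compare this prediction with treated and untreated plasma, including free probe, unconjugated gapmer and a plasma titration. If the peak persists, remove HRG and then restore it. That test is necessary because the expectation rests on limited mouse evidence, HRG is unproven, and monkeys may differ.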